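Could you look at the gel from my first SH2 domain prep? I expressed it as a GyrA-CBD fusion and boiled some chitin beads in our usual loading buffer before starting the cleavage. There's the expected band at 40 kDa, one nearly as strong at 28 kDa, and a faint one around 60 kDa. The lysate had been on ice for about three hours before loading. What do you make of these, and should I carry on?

Yes, carry on. Going by the sizes you describe:

1. The 40 kDa band is your intact fusion.
2. The 28 kDa band is GyrA-CBD, probably cleaved during sample preparation if your loading buffer contains DTT or mercaptoethanol. Cleavage in the cells is next likeliest, while three hours on ice should matter little.
3. The faint 60 kDa band may be GroEL. Wash with 0.5 M NaCl, then try 5 mM MgATP if it persists.

Rerun the beads in thiol-free loading buffer. If the 28 kDa band fades, it was an artefact. If it stays, you've lost some yield, so next time load promptly and try inducing at 16 to 18 °C, though expression may drop. If the junction is flexible, glycine directly before GyrA may also reduce cleavage in the cells. This varies between proteins, so check yield and thiol cleavage in a small prep. Either way, free GyrA-CBD stays on the resin, and your SH2 should elute at about 12 kDa.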